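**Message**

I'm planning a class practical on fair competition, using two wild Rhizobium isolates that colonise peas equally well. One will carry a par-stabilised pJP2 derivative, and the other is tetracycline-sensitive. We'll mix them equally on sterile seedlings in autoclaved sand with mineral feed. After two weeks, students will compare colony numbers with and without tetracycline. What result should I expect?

**Reply**

Resistant soil bacteria are the usual worry, but your sterile materials exclude them. I'd look instead at the fortnight in which dividing cells have no need for their label. Those that jettison unneeded DNA found lineages that persist and may spread. In yeast carrying a CRISPR plasmid with a repeated promoter, big colonies are often unedited, probably because they have deleted the costly machinery.

Your equivalents would be plasmid-free rhizobia, which students would score as the other strain. Expect half the colonies to be resistant if retention is complete, but only a quarter if half the marked cells lose it. A tie would look like a defeat.

Most wild isolates keep these plasmids, but roughly a quarter lose them despite the par genes, and normal growth won't tell you which you have. Beforehand, grow yours alone without antibiotic, both for 20 generations in broth and for two weeks on peas. Plate nonselectively and patch at least 100 colonies onto tetracycline. If it proves unstable, have students assign sensitive colonies by strain-specific PCR.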